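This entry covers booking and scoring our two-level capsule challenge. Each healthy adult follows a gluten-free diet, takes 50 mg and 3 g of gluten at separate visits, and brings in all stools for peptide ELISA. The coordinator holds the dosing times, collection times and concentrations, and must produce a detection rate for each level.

1. Book 50 mg first, four days ahead, because it clears in about three.
2. After 3 g or ordinary eating, require over a week's wait as well as negative stools. Peptides can return after several negative days, even beyond a week. Two weeks is cautious but unvalidated, so check by sampling volunteers given nothing further.
3. Mark positives "indeterminate" if they fall both 0.5–3 days after 50 mg and within eight days, possibly longer, of gram-scale intake. Either source gives similar concentrations.
4. Report rates counting these as detected, then undetected, to show the uncertainty.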